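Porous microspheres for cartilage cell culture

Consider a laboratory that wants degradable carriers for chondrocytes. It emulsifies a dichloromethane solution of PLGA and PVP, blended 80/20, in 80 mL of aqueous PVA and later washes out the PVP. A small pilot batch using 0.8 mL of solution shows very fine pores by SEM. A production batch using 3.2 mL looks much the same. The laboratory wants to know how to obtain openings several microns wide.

The first variable to set is the ratio of oil to water. Similar images at 1% and 4% v/v suggest that it has no effect, but pore size rises and falls between those values. An 80/20 blend gives submicron pores at 1%, micron-scale pores at about 2–2.5%, and small pores or none from 3%.

Solubility is a misleading guide. Water saturates with dichloromethane at roughly 1–1.5%, so staying below that level supplies too little oil. One untested explanation is that PVP domains need time to grow before the droplet hardens, while too long a delay lets PVP escape.

1. Dissolve 85:15 PLGA (0.6 dL/g) and PVP (about 3.5 kDa) in dichloromethane at 200 g/L total.
2. Calculate the oil volume as 0.02 times the bath volume. An 80 mL bath takes 1.6 mL.
3. Inject it into 0.5% w/v PVA and homogenize for one minute at 10,000–13,000 rpm.
4. Evaporate overnight at room temperature, freeze-dry, wash out the PVP, and sieve between 40 and 100 µm.
5. Repeat with 1.2, 2.0 and 2.4 mL before changing anything else, since fine pores can indicate either too much or too little oil. Measure several particles from each batch by SEM and verify leaching by FTIR.
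6. To enlarge pores, keep the ratio at 2% and raise the PVP fraction. Expect several microns at 70/30 and ten or more at 40/60.
7. If needed, etch for 0.5–3 minutes in 0.25 M sodium hydroxide and ethanol (30/70 v/v), then dilute fiftyfold with water. Five minutes can destroy cores, and etching cannot be relied on to repair a wrong ratio.
8. Seed the carriers and count chondrocytes per particle.

The window rests on limited imaging evidence. Repeat step 5 after any change in polymer grade, concentration, mixing or evaporation, and do not assume that it holds for other solvents, other porogens or double emulsions.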